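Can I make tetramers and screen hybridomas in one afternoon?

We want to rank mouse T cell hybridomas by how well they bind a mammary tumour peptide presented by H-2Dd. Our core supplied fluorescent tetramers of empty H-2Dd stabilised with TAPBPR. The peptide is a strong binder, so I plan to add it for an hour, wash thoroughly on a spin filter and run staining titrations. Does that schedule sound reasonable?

Best answer: Start the day before. Even strong binders load slowly onto chaperoned H-2Dd, so an hour leaves TAPBPR attached, and filters remove only what has been released. You could need roughly 2.5 times more tetramer for half-maximal staining, although that estimate rests on one peptide.

Incubate overnight at 4 °C with a tenfold molar excess of peptide over MHC monomer. Block with biotin, wash on a 100 kDa filter, and run SDS-PAGE beside a no-peptide control. Screen once the 45–50 kDa TAPBPR band is gone. If it lingers, load longer and verify peptide binding.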